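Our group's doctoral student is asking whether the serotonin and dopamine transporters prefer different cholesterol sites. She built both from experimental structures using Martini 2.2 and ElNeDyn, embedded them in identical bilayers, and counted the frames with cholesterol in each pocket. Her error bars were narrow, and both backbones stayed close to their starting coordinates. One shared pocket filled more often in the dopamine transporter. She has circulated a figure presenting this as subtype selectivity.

A single misplaced side chain could produce this difference. The elastic network connects only backbone beads, leaving a tyrosine or similar residue able to rotate from the core into the bilayer. Backbone plots will miss it, and error bars stay narrow if every replica does the same thing. The evidence is limited to one position in this family, so inspection must decide whether it applies here.

Before interpreting the figure, she should compare the pocket linings with the atomistic structures. That means listing bulky residues in and around every candidate pocket, including those seen in homologs, and mapping both structures to beads. For each residue, she should take the distance x from its outermost bead to a backbone bead in the core, then follow it over at least a few microseconds. A lasting move into lipid counts as artificial when experimental structures and atomistic runs consistently place the residue inward. Residues that stay put or also wander atomistically need no correction.

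Next, she should sort the frames by orientation. With a native fraction f, occupancy is p = f·p_native + (1 − f)·p_flipped. The proteins might differ only in f. A flip can add contacts as well as obstruct them, so its effect has to be measured. If an artificial flip shifts occupancy, or too few native frames remain to tell, new runs are needed.

Those runs should start correctly oriented, with the internal restraint V = ½k(x − x₀)² on each offending residue from equilibration to the last production frame. The reference supplies x₀, and the atomistic standard deviation σ gives an initial k ≈ RT/σ². At 310 K, σ = 0.05 nm gives about 1000 kJ/mol/nm². She should adjust k for orientation alone and handle equivalent residues consistently in both transporters.

The revised figure should show restored orientations, restrained and unrestrained occupancies, and a check that remote pockets are nearly unchanged.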